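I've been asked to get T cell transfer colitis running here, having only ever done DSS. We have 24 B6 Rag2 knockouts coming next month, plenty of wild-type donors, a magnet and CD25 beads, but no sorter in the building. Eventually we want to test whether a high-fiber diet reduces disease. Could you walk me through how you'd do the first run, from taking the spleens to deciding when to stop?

You can do this without a sorter, but buy a naive CD4 negative selection kit. CD4 enrichment followed by your CD25 beads also works, though less consistently. If you use CD25 beads alone, pilot about 20 million depleted splenocytes per mouse and watch for earlier disease. Doubling that can prevent colitis, because a large CD4 pool, with B cells and residual Foxp3+ cells, rebuilds Tregs.

1. Acclimate recipients for two weeks and check Helicobacter status, since very clean mice may develop little disease. I'd transfer twelve, give six PBS, and keep six spare.
2. Mash spleens from six to eight sex-matched B6 donors through 70 µm strainers into cold PBS with 0.5% BSA and 2 mM EDTA.
3. Isolate following the kit instructions, budgeting on two million cells per spleen.
4. Check an aliquot by flow, aiming for over 90% viability, over 90% CD4+ CD62Lhigh CD44low, and about 1% Foxp3+ or less.
5. Wash into PBS and inject 500,000 cells in 200 µL intraperitoneally, remixing between mice. Mix groups within cages.
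6. Weigh and score stools twice weekly, then daily once signs appear, usually at weeks four to eight. Check blood engraftment and fecal lipocalin-2 at week three.
7. Euthanize any mouse reaching your approved limits, typically 15 to 20% weight loss or marked lethargy. End the cohort when most have persistent loose stools, or at week ten. Record colon weight and length, and score Swiss rolls blind.

Run this pilot on your intended purified control diet, because switching from chow can itself change disease. For the fiber study, plan several cages per diet, since cage is your experimental unit.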